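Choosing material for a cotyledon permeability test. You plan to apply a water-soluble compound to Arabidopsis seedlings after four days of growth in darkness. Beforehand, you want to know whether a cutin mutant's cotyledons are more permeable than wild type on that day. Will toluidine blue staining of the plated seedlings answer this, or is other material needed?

The plated seedlings are the correct material. Trouble arises when their staining is used to infer the condition of the barrier before germination. Certain cutin defects, in one mutant at any rate, are evident in seedlings although fully expanded, immature embryos stain much as wild type does. A question about seed development therefore calls for dissected embryos at matched stages. Your question concerns four-day-old cotyledons, which are exactly what you will be staining.

Sow mutant and wild type on the same medium and stratify them together. Expose the plates to light for six hours, then keep them dark for four days. Cover the seedlings with 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween-20 for one minute. Rinse gently and score the cotyledons.

If wild type turns strongly blue, check for handling damage, an overlong exposure or a wrongly prepared solution, and repeat with fresh plates. If it stays pale while the mutant colours, report that the mutant's cotyledons are more permeable to the dye at four days, and proceed to the compound treatment.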